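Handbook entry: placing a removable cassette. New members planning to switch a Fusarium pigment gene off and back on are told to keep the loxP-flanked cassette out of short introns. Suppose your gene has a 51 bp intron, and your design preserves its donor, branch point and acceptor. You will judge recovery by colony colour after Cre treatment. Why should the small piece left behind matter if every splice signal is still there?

The cause is unsettled. Cre leaves a 34 bp loxP site, whose inverted repeats might fold near the branch point and hinder splicing. The added length could also be responsible. The effect is clearer than its cause: in a Fusarium pigment gene, a scar in a short intron can substantially impair function despite intact splice signals, while one just upstream of the start codon can be nearly harmless.

1. Insert the cassette about 7 bp upstream of the start codon. It still switches the gene off, and the intron stays intact whichever explanation is right.
2. Confirm integration and colour loss, then single-spore purify twice, so that you start from a uniform line.
3. Excise with Cre and identify excisants by three-primer PCR, which separates the wild-type, disrupted and excised alleles.
4. Grow equal plugs of excisants, wild type and disrupted parent together, because results differ between labs. Compare both onset and intensity of colour.
5. Expect colour to be largely restored, and keep those lines. If it falls short, rebuild at another site or use scarless replacement.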